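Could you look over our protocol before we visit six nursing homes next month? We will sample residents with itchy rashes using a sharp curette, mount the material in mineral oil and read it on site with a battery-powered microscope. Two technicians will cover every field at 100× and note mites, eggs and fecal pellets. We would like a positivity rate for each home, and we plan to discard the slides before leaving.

What reaches your slide has been through a cutting edge, and some of the eggs have already hatched. A curette and oil mount can therefore leave you with nothing but pieces, which your worksheet invites technicians to ignore.

1. Expand the worksheet to five entries, which matters most. Keep mites (mouthparts plus most of the body in one field), eggs (unbroken shells) and pellets (piles only). Add mite fragments, meaning isolated legs or portions with or without mouthparts. Add eggshell fragments, meaning shells opened into a V, boat-like halves, thin strips or ragged bits.
2. Practise with reference photographs beforehand. A body portion may reveal itself by a single long bristle.
3. Photograph strips and ragged bits, and get a colleague's verdict before disposal, since debris looks similar. When pellets are the only finding, require agreement between two experienced readers.
4. For each home, divide slides with any accepted entry by slides read. Alongside it, give the rate from your original three entries and the rate omitting positives based only on strips or bits.

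How much you will gain with oil mounts is not well established, but those comparisons will show you. Residents with blank worksheets may still have scabies.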